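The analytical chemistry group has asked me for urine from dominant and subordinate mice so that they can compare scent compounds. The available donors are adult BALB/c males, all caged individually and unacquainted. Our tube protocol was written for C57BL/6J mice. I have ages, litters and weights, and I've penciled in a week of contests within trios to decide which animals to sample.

That week could leave me with meaningless vial labels. Strangers that meet only in a tube may keep trading wins, probably because they never contest territory.

I'll form trios from different litters, within two weeks and about two grams, kept singly for five to seven days beforehand and throughout. Each male will first visit each rival's home cage for 30 to 60 minutes under dim red light, making six encounters. From time spent fleeing, avoiding, curling up and fending upright, I'll calculate own time/(own time + rival's time). High values should point to subordinates more reliably than attacks or weight would.

Tube testing follows for at least seven days, with two round robins daily, the second in reversed order. Sampling waits until stability and repeated outcomes beat coin-flip simulations and ranks hold for four round robins.

I can't assume this transfers to BALB/c. The evidence is from C57BL/6J males in one lab, with mixed results in others. I'll validate it alongside time-matched tube-only trios, which also controls for tube practice.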